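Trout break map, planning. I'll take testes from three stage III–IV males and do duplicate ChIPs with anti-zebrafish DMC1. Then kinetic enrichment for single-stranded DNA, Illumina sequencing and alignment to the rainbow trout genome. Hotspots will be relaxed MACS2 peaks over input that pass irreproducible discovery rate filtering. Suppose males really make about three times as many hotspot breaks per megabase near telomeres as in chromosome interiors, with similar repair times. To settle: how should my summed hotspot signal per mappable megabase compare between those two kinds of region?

I'm comparing regions within the same libraries, so antibody efficiency, sequencing depth and the fraction of meiotic cells should largely cancel. DMC1 signal reflects break number multiplied by how long the protein stays, and similar repair times remove that second factor.

What else differs near telomeres? Repeats and trout's duplicated chromosome ends lose reads, but dividing by mappable length largely corrects that, provided I use the same mask for signal and length. Base composition could also affect kinetic enrichment, and ordinary input wouldn't fully cancel this. However, erasing the contrast would take a threefold recovery bias, which is implausible from modest GC differences averaged over many hotspots.

Peak calling needn't cancel either. If interior hotspots are individually weaker, more will fail the reproducibility filter, inflating my ratio. If telomeric regions simply have more hotspots of similar strength, the losses are proportional. With decent enrichment, strong sites should carry much of the sum, so I expect a modest shift, which I can check by varying the threshold.

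I should therefore see roughly three times as much background-subtracted hotspot signal per mappable megabase near telomeres as in chromosome interiors.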